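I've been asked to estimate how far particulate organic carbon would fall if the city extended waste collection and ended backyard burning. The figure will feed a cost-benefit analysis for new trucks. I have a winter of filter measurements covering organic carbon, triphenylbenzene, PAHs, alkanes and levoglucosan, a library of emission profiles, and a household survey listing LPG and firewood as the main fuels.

A rushed estimate could overstate the trucks' benefit by about half, simply by leaving LPG out of the chemical mass balance. Its carbon is tiny, but its PAHs can get reassigned to waste burning, bringing much more carbon with them. Triphenylbenzene is too weak a constraint to stop that, and I'd see similar diagnostics with less carbon unexplained. I'll therefore include a gas profile despite its lack of a unique tracer, and calculate benefits from that run. Since the bias isn't well quantified, I'll also refit without gas and carry the difference through as a sensitivity test.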